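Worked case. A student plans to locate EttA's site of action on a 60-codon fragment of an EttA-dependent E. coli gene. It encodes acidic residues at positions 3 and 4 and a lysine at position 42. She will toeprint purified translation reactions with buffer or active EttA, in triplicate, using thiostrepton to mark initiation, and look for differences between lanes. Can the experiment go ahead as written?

Begin by asking whether the thing to be counted must persist before it can register. If so, whatever is lost in the interval will seem never to have existed. Fungal geneticists face this when they count colonies to measure cell fusion. Certain mutants fuse normally but yield few colonies, probably because the fused cells arrest or die.

Here the event is a ribosome running into difficulty, and persistence means remaining on the mRNA until primer extension. Ribosomes making an acidic peptide probably detach at some EttA sites. All three replicates could therefore agree on a blank, and the student would reject the right position.

The design needs a treatment that captures those ribosomes. ATPase-deficient EttA-EQ2 can hold them at the motif, even though it also arrests some at initiation. She should prepare a second template with residues 3 and 4 neutralised to asparagine or glutamine, and translate both with buffer, active EttA or EttA-EQ2, initially at 5 µM. A band seen with the mutant, absent with buffer and lost on neutralisation would suggest a captured unstable complex. She can then place its P-site codon about 15–16 nucleotides upstream of the toeprint.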